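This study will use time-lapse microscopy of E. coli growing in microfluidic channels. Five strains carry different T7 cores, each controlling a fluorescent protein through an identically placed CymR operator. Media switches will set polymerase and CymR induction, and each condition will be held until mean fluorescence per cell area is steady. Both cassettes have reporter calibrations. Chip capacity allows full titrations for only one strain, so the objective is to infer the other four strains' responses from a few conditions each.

Steady-state means will be fitted to G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Drive x is calibrated polymerase T divided by the core's activation constant K_A, and R is calibrated CymR.

We will not assume a common dark level. Saturating repressor leaves expression proportional to drive, so a shared baseline would overstate how well strong cores shut off.

Polymerase-free channels will reveal any host promoter activity, which will be added to that strain's background. The reference polymerase titration, without CymR, will determine maximum α, background β, K_A and a freely fitted m. Its CymR titration at fairly strong drive will determine K_R, n and δ = (floor − β)/x. A plateau will count only if R continues rising across it.

Each other strain will contribute only its K_A, from unrepressed fluorescence at subsaturating polymerase.

We will reserve fully repressed measurements of the most dissimilar core at two polymerase levels for validation, since transfer across polymerase levels has limited support. Background-subtracted floors should lie on δx, and errors will be assessed logarithmically.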